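When does a falling signal hide cells that are still there?

A virus engineered to glow makes infected cultures fluoresce, until it fuses and kills the cells. Some stay attached but go dark, so scoring fluorescence records the most advanced infections as no infection.

In healthy zebrafish retina, a fluorescent reporter marks essentially all immune cells. After injury, many apparent macrophages lack it, perhaps because newcomers switch it on slowly or activated cells turn it down. In both cases, the condition being studied undermines the means of counting.

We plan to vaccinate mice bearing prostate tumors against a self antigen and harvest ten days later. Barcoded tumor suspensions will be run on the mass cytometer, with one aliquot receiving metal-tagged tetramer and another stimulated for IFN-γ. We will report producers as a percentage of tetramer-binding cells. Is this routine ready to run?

Here the tumor is the disturbed tissue, and tetramer is the signal that may fail. In mouse melanoma, it misses impaired cells that still answer strong peptide, probably owing to low receptor density or affinity. Suspect the same here, which would inflate apparent function. Tetramer counts are an unsafe denominator, and specific T cells have no distinctive shape to count instead, so revise the plan.

1. Split both tumor and matched blood between the assays.
2. Stimulate with about 1 µg/mL peptide for five hours, adding brefeldin A after one. Keep CD3-low and CD8-low cells.
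3. Subtract background and report both frequencies. A tetramer shortfall confined to tumor suggests undercounting.
4. Assess impairment against spleen by peptide titration, IFN-γ per responder and CD107a exposure.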